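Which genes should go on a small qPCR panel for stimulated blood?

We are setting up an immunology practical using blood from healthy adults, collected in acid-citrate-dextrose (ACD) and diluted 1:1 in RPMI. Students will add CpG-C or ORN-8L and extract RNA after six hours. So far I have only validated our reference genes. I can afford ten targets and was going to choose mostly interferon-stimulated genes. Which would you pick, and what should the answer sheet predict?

Best answer: The usual way to choose is from receptor biology or from isolated mononuclear cells (PBMCs), but that can overpredict interferon so badly that your panel misses the main response. In six-hour ACD blood, expect both of your agonists to induce mostly IL-1/NF-κB inflammatory genes. I would not promise students even a secondary interferon signature.

1. Sort the agonists by chemistry. CpG-C (TLR9) and ORN-8L (TLR8) are oligonucleotides. The small molecules R837 (TLR7) and R848 (TLR7/8) do induce interferon genes in this preparation. Predict from data that match your ligand chemistry, matrix, anticoagulant, and timing.

2. Give six slots to IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA, which are reasonable inflammatory markers from pathway knowledge. Give four to IFIT1, ISG15, MX1, and RSAD2.

3. Add R848 to show that the blood can produce interferon, expecting inflammation too. Add recombinant IFN-α to show that it can respond, and keep an unstimulated well for every donor.

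4. Before the class, titrate both oligonucleotides in blood and PBMCs from the same donors.

5. Calculate fold change as 2^(−ΔΔCt) against each donor's unstimulated well. Separately for each gene set, report the percentage induced at least twofold.

6. Read the controls before blaming a reagent. If they work and the oligonucleotide induces interferon only in PBMCs, suspect the matrix. B-cell activation by flow cytometry is another check on CpG-C. Exclude endotoxin before crediting either oligonucleotide with the inflammation, and remember that dependence on the intended receptor is unproven.

The evidence is limited and results differ between labs, so write the answer sheet after your pilot. Repeat the pilot if you change the anticoagulant, dose, oligonucleotide, delivery reagent, or incubation time. If the lesson must demonstrate TLR9-driven interferon, plan on PBMCs.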